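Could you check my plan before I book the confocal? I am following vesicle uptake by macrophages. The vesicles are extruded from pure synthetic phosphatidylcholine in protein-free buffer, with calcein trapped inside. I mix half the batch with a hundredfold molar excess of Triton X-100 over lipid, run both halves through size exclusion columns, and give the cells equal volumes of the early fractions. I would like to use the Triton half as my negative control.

Go ahead and use it. Detergent controls can stay bright when a cell-derived pellet is stained with a protein-reactive dye, because resistant vesicles or protein aggregates carry the label through the column. Your liposomes contain no protein, and calcein is simply trapped in their interior. That much Triton dissolves these membranes, and the released dye elutes well after the fractions you collect.

Image both groups with identical settings, include your usual buffer wells to check cell health and autofluorescence, and report the difference as signal that depended on intact liposomes.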